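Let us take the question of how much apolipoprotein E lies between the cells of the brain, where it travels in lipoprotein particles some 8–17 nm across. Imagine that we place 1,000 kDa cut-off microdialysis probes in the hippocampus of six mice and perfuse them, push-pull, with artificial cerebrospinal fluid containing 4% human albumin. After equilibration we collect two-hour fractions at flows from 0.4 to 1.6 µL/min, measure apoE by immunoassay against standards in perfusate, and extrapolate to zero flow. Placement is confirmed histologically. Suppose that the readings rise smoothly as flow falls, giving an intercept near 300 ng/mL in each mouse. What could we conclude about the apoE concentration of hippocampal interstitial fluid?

Your extrapolation depends on the slowest flows bringing the perfusate far enough towards equilibrium to reveal a plateau, so compare delivery with washout. Particles of this size diffuse at roughly 3–6 × 10⁻⁷ cm²/s in water and several times more slowly in brain, where only about a fifth of the volume is extracellular. For a probe a few millimetres long, I estimate that diffusion clears only roughly 1–10 nL of interstitial fluid per minute. You perfuse at 400–1,600 nL/min, so even your slowest flow probably recovers a few percent at most.

The membrane adds resistance. A 17 nm particle resembles a globular protein of roughly 700 kDa, and a nominal 1,000 kDa cut-off does not promise free passage. Slow passage would be corrected at true zero flow, but excluded particles would never be counted. Albumin limits adsorption without solving either problem.

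At such low recovery, concentration rises approximately as the inverse of flow, smoothly and with almost no information about the plateau. A linear or exponential extrapolation still gives a tidy intercept, reproducible across similar probes, but it may be tenfold or more too low.

You can conclude that recoverable apoE is present, but 300 ng/mL is an operational value, probably well below the true interstitial concentration. Run the same flow series in CSF with directly measured apoE, comparing both the intercept and particle sizes. Because that omits tissue resistance, an absolute value also needs in vivo calibration, such as no-net-flux with lipidated apoE, which would still cover only particles that cross.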